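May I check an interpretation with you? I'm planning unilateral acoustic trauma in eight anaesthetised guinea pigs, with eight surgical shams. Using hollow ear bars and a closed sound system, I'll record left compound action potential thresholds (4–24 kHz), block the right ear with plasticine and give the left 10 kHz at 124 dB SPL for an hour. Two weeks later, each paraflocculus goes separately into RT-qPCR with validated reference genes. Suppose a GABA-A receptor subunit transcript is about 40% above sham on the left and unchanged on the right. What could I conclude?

I'll start with what separates the exposed animals from the shams. Both have anaesthesia, ear bars, surgery and threshold recording, so even a one-sided effect of the operation should cancel when left is compared with left. I would give the shams the same plug and extra hour under anaesthesia, although that hour alone is unlikely to produce a one-sided transcript change two weeks later.

What would not cancel is sound reaching the right ear. Could the injury really be bilateral? With closed delivery at 10 kHz, I would roughly expect 40–60 dB of attenuation across the head, with the plasticine further limiting airborne leakage. That leaves perhaps 65–85 dB for an hour, well short of what should cause permanent loss. The attenuation would have to fall to around 25 dB or less to worry me, so I would treat the trauma as unilateral.

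I also wonder whether the left side is a sensible place to find the change. Much of the ascending auditory pathway crosses, but cerebellar input need not follow that pattern, so an ipsilateral response is no reason to suspect an artefact. Processing the sides separately preserves the asymmetry, and validated reference genes make a shifting denominator unlikely. A 40% rise is about half a PCR cycle, which is modest but measurable.

I would conclude that unilateral acoustic trauma raises this subunit's transcript in the ipsilateral paraflocculus at two weeks, with no detectable change on the opposite side. To claim lateralisation, I would compare the within-animal left-right difference between groups. The result is consistent with altered inhibitory signalling after cochlear injury, but it does not establish more receptor protein, stronger inhibition or tinnitus. Repeating the thresholds before collecting tissue would let me relate it to the amount of lasting hearing loss.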